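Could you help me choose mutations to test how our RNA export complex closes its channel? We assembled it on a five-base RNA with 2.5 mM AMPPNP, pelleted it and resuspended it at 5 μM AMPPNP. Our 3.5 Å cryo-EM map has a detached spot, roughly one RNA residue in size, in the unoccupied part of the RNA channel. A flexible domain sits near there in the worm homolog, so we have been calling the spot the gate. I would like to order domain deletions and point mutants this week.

An empty RNA channel may keep a nucleotide from assembly, even after pelleting and a nominal 500-fold dilution. Your gate could be AMPPNP, and it is much too small for a domain, so hold the order.

Fit AMPPNP first, checking for base stacking and phosphates near basic residues or magnesium. Refine against one half-map and validate with the other. Since precedent is limited, also prepare a sample omitting or replacing it. If the fit holds, report a probable artifact of assembly at 2.5 mM, and base no gating mutants on this spot.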